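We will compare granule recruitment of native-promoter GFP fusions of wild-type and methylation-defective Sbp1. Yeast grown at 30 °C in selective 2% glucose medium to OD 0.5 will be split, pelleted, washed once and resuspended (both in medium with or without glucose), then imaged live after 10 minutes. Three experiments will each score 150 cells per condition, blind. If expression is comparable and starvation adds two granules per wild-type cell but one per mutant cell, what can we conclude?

If this comparison misled you despite matched expression and clean glucose controls, the unseen step could be the starvation itself, with the mutant cultures retaining enough glucose to respond weakly. Roughly, though, leaving 20 µL behind per millilitre at each spin takes 2% glucose below 0.001% after the wash and resuspension. Glucose withdrawal shuts down yeast translation within a few minutes, so ten minutes is a reasonable time to see early granules. Carryover would also have to favour the mutant repeatedly across three experiments, and its gain of one granule shows that it sensed the change. Your glucose-containing wash accounts for pelleting and handling, so I would dismiss this explanation.

The other thing your controls cannot see is why the mutation matters. If it replaces the methylated arginines, it also changes side chains that bind RNA and proteins, which could plausibly produce an effect this large. That limits the mechanistic claim but leaves the comparison intact.

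You can conclude that the mutant is recruited less effectively to visible granules during acute glucose starvation, with about half the wild-type increase in Sbp1-positive foci at ten minutes. It can still enter granules, and lower expression does not explain the difference. This is consistent with methylation promoting recruitment, and testing wild-type Sbp1 in cells lacking the methyltransferase Hmt1 would address that more directly. Report it as foci gained per cell at that time, since the counts do not measure the amount of protein recruited or the eventual plateau.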